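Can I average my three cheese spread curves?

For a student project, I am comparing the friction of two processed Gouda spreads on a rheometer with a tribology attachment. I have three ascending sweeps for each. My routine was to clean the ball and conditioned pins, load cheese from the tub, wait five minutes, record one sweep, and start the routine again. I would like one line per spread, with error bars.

Most people would simply average the three curves at each speed, and that is correct for your data.

The time to worry is when several sweeps are run consecutively on one loading. Rubbing can apparently destabilise a cheese emulsion and leave a greasy coating, so the repeats show less friction, with some recipes affected more than others. In that design, you would use only the opening sweep from each loading for the product curve and keep the others for assessing stability.

You cleaned and reloaded before every recording. All three of your curves are therefore already first sweeps of fresh cheese, and none inherits a film from the one before.

Go ahead and calculate (μA + μB + μC)/3 at each speed, where A, B and C are your loadings. Plot this against speed on a log scale, with the sample standard deviation as the error bar. State in the caption that there were three aliquots per spread. If they came from one tub, the bars describe repeatability within that tub and do not capture batch variation.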